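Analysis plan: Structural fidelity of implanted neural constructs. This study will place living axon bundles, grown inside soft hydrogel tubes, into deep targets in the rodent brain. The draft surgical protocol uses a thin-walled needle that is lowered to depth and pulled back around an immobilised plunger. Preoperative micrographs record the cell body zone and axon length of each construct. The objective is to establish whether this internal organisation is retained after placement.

The needle in the draft travels to its target with its mouth open. Tissue can thus enter and shorten the construct's contents before unloading, the only stage that immobilising the plunger protects.

Surgery will be amended to include a sterile, closely fitting polymer sheath. Its heat-sealed end will be trimmed to 0.5 mm, given three longitudinal cuts, and checked in a phantom. At full depth, the surgeon will fix the needle, lift the sheath to break the seal, and retract both around the fixed plunger.

Because the benefit remains unquantified, an initial few animals will be euthanised directly after surgery, excluding later degeneration as a cause of damage. Slabs about 2 mm thick will capture the entire track without the tearing caused by thin sectioning. They will be immunolabelled for roughly a week per antibody step, cleared, and imaged confocally.

Success will require distinct cell body and axon zones, with axons spanning the lumen, judged against each construct's own micrograph. An undamaged tube alone will not qualify. Persistence will be assessed separately.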